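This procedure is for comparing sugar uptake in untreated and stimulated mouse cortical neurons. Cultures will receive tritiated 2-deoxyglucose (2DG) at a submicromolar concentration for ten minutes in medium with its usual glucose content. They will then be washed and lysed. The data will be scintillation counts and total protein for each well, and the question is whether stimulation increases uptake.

1. Identify the job that 2DG is doing. When it is used for days to inhibit glycolysis, absolute concentrations matter. In mouse hippocampal cultures, 10 mM glucose with 20 mM 2DG preserves survival, while more dilute mixtures at that ratio kill more neurons. Such work needs survival checks against glucose-matched and normal-medium controls. Here, glucose is unchanged and the brief tracer dose is far too small to inhibit glycolysis, so that concern does not arise.

2. Give every well the same tracer concentration, glucose concentration and labelling time. The sugars compete for entry, so unequal conditions would alter the counts regardless of stimulation.

3. Wash promptly with ice-cold buffer before lysis. This slows transport and removes label outside the cells.

4. Subtract background and divide the counts by protein, because wells contain different amounts of material.

5. Compare stimulated with untreated wells across independent preparations, since wells from one preparation are not independent replicates. Run the assay as written, without adding a toxicity titration of sugar mixtures.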